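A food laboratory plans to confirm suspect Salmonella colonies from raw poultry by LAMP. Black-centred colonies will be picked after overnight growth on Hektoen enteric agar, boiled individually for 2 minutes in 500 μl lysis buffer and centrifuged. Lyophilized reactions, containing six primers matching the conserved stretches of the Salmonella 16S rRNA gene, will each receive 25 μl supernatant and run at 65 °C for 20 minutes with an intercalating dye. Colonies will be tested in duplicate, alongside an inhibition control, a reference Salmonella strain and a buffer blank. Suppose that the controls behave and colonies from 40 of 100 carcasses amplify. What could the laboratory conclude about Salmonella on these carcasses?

Let's start with what reaches the tube. Black centres on Hektoen mean hydrogen sulphide production, which we also get from Proteus and some Citrobacter, both common on raw poultry. These are the organisms our confirmation step must reject.

Now we look at the target. Conserved stretches of 16S rRNA genes are shared widely among bacteria, and Citrobacter is a particularly close relative of Salmonella. Six primers add specificity only if their binding sites differ between organisms, and LAMP often tolerates a few mismatches. We are also supplying abundant DNA from a colony, with about seven gene copies per genome, so we cannot count on 20 minutes excluding the lookalikes. The dye will report their products just as brightly.

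Would our controls warn us? They show that Salmonella amplifies, the reagents are clean and the lysate is not inhibitory. None tests a related organism, and duplicates would simply repeat the error.

So we can conclude that 40 carcasses yielded suspect colonies with amplifiable bacterial DNA, but we cannot report 40% Salmonella prevalence. Those positives probably include other enteric bacteria, in an unknown proportion. We should retest the isolates with a validated invA or ttr assay, including Citrobacter and Proteus as negative controls, or confirm them biochemically and serologically.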